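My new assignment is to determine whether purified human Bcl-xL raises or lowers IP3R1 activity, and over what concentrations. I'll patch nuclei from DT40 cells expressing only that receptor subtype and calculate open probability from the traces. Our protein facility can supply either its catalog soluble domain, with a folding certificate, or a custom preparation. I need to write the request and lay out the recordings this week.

Each trace will come from a channel responding to whatever molecule survives cloning, expression and purification, which may be less than the protein named on the tube. The soluble domain is made by deleting the membrane anchor. At 1 µM it leaves IP3R1 activity detectably unchanged in neither direction from vehicle, while full-length Bcl-xL inhibits. I could collect excellent traces and wrongly report no regulation.

The certificate won't help, because anchorless Bcl-xL is helical and more heat-stable than the whole protein. Nor can I argue from Bcl-2, which as a purified protein inhibits even without its anchor.

First, I'll request residues 1–233, with an N-terminal His6 tag, nickel-purified from E. coli. The deletion of 209–233 will come along for comparison.

Second, I want an intact mass, since soluble bacterial material is sometimes clipped in a way that tags and routine gels miss. If it is, I'll ask them to try inclusion bodies or the nanodisc-inserted fraction from cell-free synthesis. Either provides the whole chain, though I'd have to find out whether that material acts on the channel.

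Third, I'll titrate 8–500 nM into dye-loaded liposomes with 100 nM Bax and 20 nM Bim, taking release without Bcl-xL as 100%. Good full-length protein should cut that by half near 20 nM.

Fourth, I'll record vehicle and both proteins at 0.1, 0.3 and 1 µM, with purified anchorless Bcl-2 as my positive control. Solutions will contain 200 nM Ca²⁺, 5 mM ATP and either 1 µM or 100 nM IP3. I expect inhibition at both, but the threshold dose lets me check unresolved reports of sensitization. At 10 µM IP3 I'd miss the inhibition.

Should both forms work equally, either will do in these conditions. Should both fail, I'll revisit the liposomes, agonist and control before concluding anything. Should only the long form work, I'll take the short one to higher doses before writing it off. I'm requesting the custom full-length preparation.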